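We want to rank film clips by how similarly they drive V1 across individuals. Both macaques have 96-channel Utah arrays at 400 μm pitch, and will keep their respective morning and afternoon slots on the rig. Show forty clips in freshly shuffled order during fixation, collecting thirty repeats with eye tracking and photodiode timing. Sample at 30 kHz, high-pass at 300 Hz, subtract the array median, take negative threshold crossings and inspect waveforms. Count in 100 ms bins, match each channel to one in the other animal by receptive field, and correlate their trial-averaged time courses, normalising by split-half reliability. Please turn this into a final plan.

Film clips drive much of V1 at once, so I should consider whether subtracting the array median would remove the shared response we want. That step is safe when any given spike appears on few electrodes and most channels are not spiking at the same instant. At 400 μm, neighbouring electrodes rarely record the same neuron, and the 300 Hz filter removes most of the widespread field potential. Even after a scene cut, rates rise together without spike waveforms aligning sample by sample. I'm fairly confident the median will mostly capture common noise.

The fixed slots confound time of day with animal, but I am comparing clips within the same pair. An overall gain difference drops out of a correlation, and fresh shuffling spreads fatigue and adaptation across clips. Photodiode timing aligns the recordings, and latency differences between animals should be small against 100 ms bins. Fixation keeps retinal input comparable, with eye tracking to show lapses.

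Receptive field matching matters because V1 channels viewing different parts of a film receive different stimuli, and the plan already handles that. Matched channels may still prefer different orientations, which could lower correlations, but that is part of the response similarity being measured at these sites. Weakly driving clips could rank low merely through noise, which the reliability normalisation addresses. Thirty repeats of multiunit activity should usually keep that denominator stable, though I wouldn't make much of neighbouring ranks.

I'll run it as proposed, with both animals in their usual slots and forty shuffled clips repeated thirty times. Filtering, median subtraction, threshold crossings, waveform inspection and binning stay as specified. Each clip's score will be its reliability-normalised correlation averaged over matched channel pairs, giving a ranking for the sampled visual field in these two macaques.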